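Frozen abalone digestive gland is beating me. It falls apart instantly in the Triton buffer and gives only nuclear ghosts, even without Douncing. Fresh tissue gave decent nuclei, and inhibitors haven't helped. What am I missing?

My best bet is that freezing has already done the lysis for you, and the Triton is destroying the exposed nuclei. That would explain why fresh tissue works and why inhibitors don't help, since they can't prevent detergent damage. Freezing also releases lysosomal proteases, lipases and nucleases. Inhibitor cocktails cover only some of those, so digestion remains a second suspect.

Next time, omit the Triton and any lysis incubation. Don't substitute Tween-20, as even 0.03% can ruin nuclei from frozen digestive gland. Crush 10 to 20 mg on dry ice and tip it, still frozen, into 5 mL of ice-cold buffer containing 10 mM Tris at pH 7.5 to 8, 25 mM KCl, 5 mM magnesium chloride, 0.5 M sucrose, 1% BSA and RNase inhibitor. The sucrose protects against osmotic shock, a possible contributor in marine tissue, and the pH slows acidic lysosomal enzymes. Pipette gently for a minute, filter at 40 µm and then 20 µm to remove debris, and spin at 500 to 800 g for ten minutes. Discard the supernatant promptly and wash once. Increase disruption only if you see nuclei still trapped in cells or fragments.

Abalone may need its own adjustments, so split one spare powdered piece between your current buffer, that buffer without Triton and the sucrose buffer, and check with DAPI at one, five and fifteen minutes. Rescue by omitting Triton implicates detergent, while rescue only in sucrose suggests osmotic damage. Nuclei that start well and fade everywhere are being digested. If all are ruined from the outset, suspect slow freezing or a thaw in storage, and try another batch. Use the DAPI channel to judge, since the gland's granules and vesicles can mimic nuclei in brightfield.

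If unfixed nuclei won't survive, thaw the powder directly into buffer with 1% formaldehyde for about ten minutes, then quench and wash, provided your assay accepts fixed nuclei. If you can collect again, the safest route is to isolate nuclei fresh, which already works, and freeze them slowly in storage buffer with 10% DMSO, testing one thawed aliquot first.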